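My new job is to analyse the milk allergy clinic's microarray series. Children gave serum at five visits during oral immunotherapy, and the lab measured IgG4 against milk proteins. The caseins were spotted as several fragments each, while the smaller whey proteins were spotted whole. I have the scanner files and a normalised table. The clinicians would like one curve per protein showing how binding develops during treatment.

My instinct is to take each casein's strongest spot, to avoid diluting a local response. But suppose one region is strongly bound from the outset and has no room to rise. I'd draw a horizontal line while binding spread along the rest of the protein. Verifying that the same spot always came first would only give me false comfort.

With five fragments, if the leader holds still and four lower ones gain d log units without overtaking it, the maximum gains nothing and the mean gains 0.8d. If only one fragment responds, though, the mean shows just 0.2d. I have to learn which case I have.

I'll start from normalised log values and get a Pearson correlation across visits for every fragment pair, within each child and protein. Five points make a shaky correlation, so I'll average over pairs and children. Any fragmented proteins near background will be my reference, and I'll flag bright ones that do no better.

Next I'll draw each fragment's time course. Are the weaker fragments moving, or simply silent? The scanner files will show whether the leader is at the detector's limit, although a plateau could also be biological.

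I won't delete a spot for being persistently bright, as it could be the main real response. If the lab can run human monoclonals of unrelated specificity, seeing no binding there would argue against stickiness.

Wherever a fixed leader hides movement, my score becomes (x₁ + … + xₖ)/k over all k log signals, leader included, with the same fragments at each visit. The whey proteins keep their single values. Parallel fragments or one unsaturated responder can stay with the maximum.

Finally, I'll overlay the mean, maximum and fragment curves. Averaging only lessens the masking, so a still-flat protein also gets separate curves for its dominant region and the rest. The evidence for this problem is slim and comes from bacterial antigens, so I won't assume that caseins share it until I've looked.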